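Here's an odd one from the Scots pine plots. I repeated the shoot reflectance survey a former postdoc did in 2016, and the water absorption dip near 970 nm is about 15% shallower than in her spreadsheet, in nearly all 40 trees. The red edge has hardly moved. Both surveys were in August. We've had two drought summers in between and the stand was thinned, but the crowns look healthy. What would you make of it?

My bet is a difference in instrument or processing. A similar shift in nearly every tree is typical of a method change, and 970 nm is vulnerable because silicon detectors are weak there and many full-range instruments join detectors nearby. Even the same model with different mirrors or a different grating can read differently there despite white referencing. A steady red edge doesn't settle it, since that mainly tracks chlorophyll.

First, check serial numbers and service records for changed optics, and run her raw spectra and yours through one script, with identical smoothing, panel correction and continuum shoulders. If only the spreadsheet survives, ask for her formula. Overlay the curves, looking for a step near 1000 nm or a water vapor artifact around 940 nm. If you have the 1200 nm band, real water loss should weaken that too.

If the instruments differ and hers survives unchanged, measure the same shoots, fresh to dry, with both side by side. Correct by the mean difference, or a fitted line if it varies with dip depth, and verify on other shoots.

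Next I'd suspect shoot presentation, as sparser packing gives a shallower dip, and needle age, background and time since cutting also matter. Remeasure five trees her way and yours. If that reproduces the gap, you have the basis for a correction.

Real change comes third. Drought and thinning can leave shorter needles and altered shoots on healthy crowns, so compare needle lengths, fresh and dry weights, and unthinned trees if available. Rescanning shoots after overnight rehydration tests for a temporary deficit.

If you can't reconstruct her method or cross-calibrate changed optics, report the difference without attributing it to drought, and make your survey the new baseline.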